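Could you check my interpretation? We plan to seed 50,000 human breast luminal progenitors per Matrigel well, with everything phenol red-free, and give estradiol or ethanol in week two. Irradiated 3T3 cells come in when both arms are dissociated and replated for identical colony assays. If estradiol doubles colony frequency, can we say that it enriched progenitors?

The familiar worry is estrogenic phenol red, but you've excluded it. What catches my eye is that your controls meet feeders, since a stimulating support can lift a baseline and conceal a treatment. Inside the gel, fibroblasts can nearly double progenitor frequency, probably hiding most of estradiol's effect. To do that, however, they must share the treatment culture. Yours arrive afterwards, to reveal which cells can form colonies, which is their standard use.

So yes, run it as written and conclude enrichment. Responses vary between labs, so confirm signalling in the ordinary way, with PGR, GREB1, H19 and ESR1 at 24 hours and optionally on treatment day seven. Expect PGR to rise, but don't discard cultures merely because it and TFF1 stay level.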